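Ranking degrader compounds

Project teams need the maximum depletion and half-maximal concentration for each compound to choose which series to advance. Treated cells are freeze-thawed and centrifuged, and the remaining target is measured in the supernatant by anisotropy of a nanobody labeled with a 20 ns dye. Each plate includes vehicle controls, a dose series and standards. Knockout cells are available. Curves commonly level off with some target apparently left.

Apparent leftover target may be free probe slowed by DNA and RNA, which centrifugation leaves in solution. That background can understate depletion and distort rankings.

1. Lyse in PBS containing 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free inhibitors, since digestion depends on magnesium.
2. Treat every sample with Benzonase-type nuclease, initially for 90 minutes at 37 °C at 50 million cells per mL. Centrifuge cold at 20,000 × g for 20 minutes.
3. Read a same-dye irrelevant nanobody in buffer and in treated and mock-treated lysate. Extend digestion until the reading levels off. The benefit needs measuring locally, and its mechanism is unproven.
4. Blot before and after incubation, because target lost during digestion would exaggerate depletion. Try a lower temperature if necessary.
5. Subtract the irrelevant probe's reading. Subtraction alone would leave the window compressed.
6. Calibrate below saturation in equally digested knockout lysate, keeping total lysate constant.
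7. Fit the dose curves, flagging concentrations below 3.3σ/slope, where σ is the standard deviation of digested blanks.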